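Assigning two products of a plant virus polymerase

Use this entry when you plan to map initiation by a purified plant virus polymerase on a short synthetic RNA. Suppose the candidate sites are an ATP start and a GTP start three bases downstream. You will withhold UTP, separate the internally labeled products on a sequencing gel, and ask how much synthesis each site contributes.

Possible problem: The longer product may include downstream RNA, exaggerating upstream use. This happens with respiratory syncytial virus polymerase on one naked template without UTP. For your enzyme, it is something to check.

Action: Prepare otherwise identical reactions with internal label and with γ-32P GTP, which tags the downstream 5′ end. Do not treat with phosphatase. Use the internally labeled band ratio to choose an exposure that would reveal a tagged longer product.

Decision: Accept the upstream assignment if that product remains unlabeled. If it is labeled, or sensitivity is inadequate, give its upstream share only as a ceiling.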